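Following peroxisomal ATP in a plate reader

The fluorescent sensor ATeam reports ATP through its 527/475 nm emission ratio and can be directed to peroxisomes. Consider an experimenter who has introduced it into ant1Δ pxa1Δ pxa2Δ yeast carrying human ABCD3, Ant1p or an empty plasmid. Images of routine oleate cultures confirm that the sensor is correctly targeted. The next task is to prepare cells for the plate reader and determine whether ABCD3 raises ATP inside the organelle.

Replace the oleate culture with overnight growth at 28°C on 2% ethanol, omitting fatty acids and Tween 80. Drive expression with a promoter that remains active in this medium, such as CTA1.

The reason lies at the transporter, so it applies whichever instrument is used. Oleate gives rise to oleoyl-CoA, an ABCD3 substrate that appears to compete with ATP. A sensor could then correctly report little ATP even though ABCD3 is able to supply it. Washing is no remedy, and a strong Ant1p signal cannot establish that the medium suits ABCD3.

For measurement, suspend the cells in MES with 2% glucose. Correct both channels for background, then subtract the 527/475 nm ratio of a nonbinding sensor from that of the active sensor. Compare with ethanol-grown empty-plasmid cells, and use a cytosolic sensor to verify similar ATP outside the organelle.

Support for ATP delivery by ABCD3 comes only from octanoate oxidation, so a sensor response is not assured. The proposed competition can be checked with an oleate-supplemented parallel culture, which should show a smaller gain.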